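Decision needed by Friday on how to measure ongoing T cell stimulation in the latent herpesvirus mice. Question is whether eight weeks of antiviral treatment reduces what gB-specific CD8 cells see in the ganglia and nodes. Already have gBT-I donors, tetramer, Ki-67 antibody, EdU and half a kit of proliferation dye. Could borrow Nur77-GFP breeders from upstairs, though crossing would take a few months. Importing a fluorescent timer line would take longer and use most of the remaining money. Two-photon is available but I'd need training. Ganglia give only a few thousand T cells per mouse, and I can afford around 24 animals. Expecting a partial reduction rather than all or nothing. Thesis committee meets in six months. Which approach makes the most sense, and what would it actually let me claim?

Use what you have: tetramer with EdU and Ki-67 on endogenous ganglion cells, plus dye-labelled naive gBT-I cells for the nodes. Naive cells barely enter latent ganglia, so transfer alone would miss that site. Establishing latency and treating takes three months, which leaves too little time for breeding or two-photon training.

Spend four mice on a pilot, then compare nine treated with nine vehicle mice, keeping two uninfected controls. Transfer about a million congenically marked cells six days before harvest, continue the antiviral throughout, and give EdU daily for those days. Pool each mouse's ganglia, keep animals separate, and acquire everything. Add granzyme B, which reflects local stimulation and may be more sensitive than rare division. Stain tetramer before fixation, and check that the click reaction spares your fluorophores.

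The pilot should show whether untreated latent mice give any signal above background. If the nodes don't, drop the transfer and concentrate on ganglia. Nine per group detects only about 1.4 standard deviations, so choose one primary endpoint per site beforehand.

A positive result would support reduced gB-driven division in the node assay and reduced activation or turnover in ganglia. Both are consistent with less antigen, but could reflect less inflammation, which uninfected mice can't control for. A null result wouldn't exclude a modest reduction. Nur77-GFP is a possible follow-up after your committee meets, but in chronic infection it can miss stimulation that dye dilution detects, at least in pre-expanded donors. It may work with naive cells, so first check that it separates your virus from a matched one lacking the gB epitope.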